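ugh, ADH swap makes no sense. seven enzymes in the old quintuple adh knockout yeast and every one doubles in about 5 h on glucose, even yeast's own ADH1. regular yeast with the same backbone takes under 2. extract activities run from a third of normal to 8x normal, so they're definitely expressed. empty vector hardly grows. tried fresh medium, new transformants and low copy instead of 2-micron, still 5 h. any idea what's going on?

My bet is that the old strain has another defect capping growth at 5 h, and even your weakest ADH is enough to hit that cap. ADH1 being equally slow, with no effect of activity or copy number, points squarely at the host.

If editing is routine for you, start rebuilding now with Cas9 in a healthy background, making only the deletions you need. An adh1 single knockout may give you enough range, provided empty vector stays clearly slower. Keep a URA3 ADH1 plasmid (lacking the guide target) in during construction to avoid selecting suppressors, then remove it on 5-FOA.

Meanwhile, I'd check the old strain in this order:

1. It may be carrying background mutations. If it was built by repeated Cre-loxP marker recycling, chromosomes may be rearranged even though every deletion checks out. ADH knockouts also grow so badly on glucose that they can accumulate suppressors, such as ones reducing glucose uptake or glycolytic flux. Put ADH1 into the earliest stock or an independent knockout. If that grows fast, switch hosts.
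2. It may have a respiratory defect. Streak the ADH1 transformant on YP glycerol beside wild type. If it fails to grow, go back to a stock that respires.
3. The deletions or markers may be responsible. ADH1 won't replace mitochondrial Adh3, and a deletion can disturb a neighbouring gene. Check the full genotype and supplements, compare with the true parent carrying your backbone, and try restoring ADH3, though one repair may not be enough.

Once ADH1 gets you reasonably close to 2 h, retest all seven. Use a weak promoter to rank the enzymes, or they may all tie again.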